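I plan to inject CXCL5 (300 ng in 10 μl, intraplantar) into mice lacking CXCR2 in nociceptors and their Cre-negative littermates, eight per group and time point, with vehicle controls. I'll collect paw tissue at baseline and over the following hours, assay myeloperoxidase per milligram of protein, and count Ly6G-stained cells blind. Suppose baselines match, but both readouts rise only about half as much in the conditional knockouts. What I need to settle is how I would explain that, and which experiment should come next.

The neutrophils still have CXCR2 in both genotypes and can respond to CXCL5 directly. A halved rise therefore points to nociceptors amplifying recruitment. Agreement between myeloperoxidase and blinded Ly6G counts indicates fewer cells, and matching baselines argue against a different starting population.

Could unequal leakage into blood flatten the gradient in the knockouts? The injected solution is 30 μg/ml, while the entire dose spread through roughly 2 ml of blood would be about 200-fold more dilute, before clearance and red-cell scavenging. Both groups receive the same depot, so the gradient strongly favours the paw in each. Losing neuronal signalling should, if anything, reduce vascular permeability. Leakage is not a credible explanation for the halving.

The working explanation is that CXCL5 activates nociceptor CXCR2, releasing substance P and CGRP, which increase local blood flow and promote neutrophil adhesion and exit from venules. About half of the response depends on that neuronal receptor, with the remainder probably reflecting direct neutrophil attraction.

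The next experiment should test the neuropeptide link. Measure CXCL5-evoked substance P and CGRP release from paw skin of both genotypes, then repeat the recruitment assay at its peak with NK1 and CGRP receptor antagonists, separately and together. The model predicts less release in knockouts, and blockade that lowers littermate recruitment towards the knockout level while having little further effect in the knockouts.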